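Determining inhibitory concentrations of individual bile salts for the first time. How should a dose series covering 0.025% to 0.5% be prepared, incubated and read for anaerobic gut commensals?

Use broth microdilution in a prereduced medium that supports your strains, such as GAM or supplemented BHI, at pH 7.0 to 7.2. Dissolve each sodium salt at 1% in medium, filter sterilize, and prepare 0.05, 0.1, 0.2, 0.4, 0.6 and 1%. Reduce plates overnight, then mix 100 µL with 100 µL of culture for final doses of 0.025 to 0.5% and roughly 500,000 to a million CFU/mL.

Run three independent cultures with bile-free controls and uninoculated blanks at every dose, since deoxycholate can gel or precipitate. Incubate anaerobically at 37°C for 24 hours, or 48 for slow growers.

Glycodeoxycholate at 0.1% can gradually solidify GAM, invalidating OD even after blanking, so use agar dilution for its series. Other broths may differ: check that pilot cultures stay pipettable throughout incubation.

For broth, report the lowest concentration reducing blank-corrected OD600 by at least 90%, also in mM for comparing salts. Plate any ambiguous wells, and extend the series downward if 0.025% already inhibits.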